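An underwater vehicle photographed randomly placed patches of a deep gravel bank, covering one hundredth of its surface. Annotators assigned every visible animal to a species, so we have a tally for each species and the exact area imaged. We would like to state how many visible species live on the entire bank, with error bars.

Photographs sample area just as plots do. Under a logseries, n animals and s species fix α through s = α ln(1 + n/α). The bank holds N = 100n animals, hence S = α ln(1 + N/α) species.

The unseen number, U = S − s, contributes variance U. Propagating uncertainty in α, with x = n/(n + α) and X = N/(N + α), gives:

Var(S) ≈ U + (U/α − X + x)²α/(s/α − x).

Report S ± 1.96√Var(S), assuming the logseries holds throughout. Fisher's count variance plateaus at α ln 2 regardless of coverage, understating this standard error roughly three- to fivefold.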